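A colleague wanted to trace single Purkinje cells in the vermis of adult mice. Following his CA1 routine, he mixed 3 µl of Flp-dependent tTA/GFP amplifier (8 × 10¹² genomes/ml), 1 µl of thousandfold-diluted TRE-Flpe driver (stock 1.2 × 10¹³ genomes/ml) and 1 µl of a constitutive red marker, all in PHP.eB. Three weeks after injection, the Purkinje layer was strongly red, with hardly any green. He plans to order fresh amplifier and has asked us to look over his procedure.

Raise the driver to about one genome per thirty amplifier genomes before ordering anything. The ratio is (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume). His works out at 1:2,000, which is sensible for CA1 but nearly seventy times short of the Purkinje starting point.

The red signal shows that virus reached the cells. Green needs a further event, in which leaky Flpe recombines an amplifier and sets off tTA feedback. How readily that happens depends on genome copies, promoter activity and TRE leakiness, all of which vary with cell type. Fresh amplifier would probably leave him with the same problem.

For the repeat, he should dilute the driver fifteenfold and mix 1 µl with 3 µl of amplifier and 1 µl of twofold-diluted marker. He should make two more tubes with fivefold and fiftyfold driver dilutions, giving 1:10 and 1:100, and use replicate mice for all three. The bracket matters because the cerebellar value has had little independent checking. The amplifier must remain at 60% throughout. If labelling proves too dense, he should reduce only the driver, since diluting the entire mixture lowers activation nonlinearly.

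He should again inject locally, using about 250 nl, as retro-orbital delivery is unlikely to label much. After three weeks he should examine native fluorescence and count green cells among red Purkinje cells. Strong red with scarce green still calls for more driver, whereas weak red suggests a delivery or tropism problem. If the cells stay dark at every ratio, another serotype is worth trying.

The best mixture is the one giving separable arbors a little away from the crowded centre. At 1:30, he can expect very roughly a tenth of transduced Purkinje cells to label, sometimes just one or two per section, with spines visible without immunostaining. Some granular layer interneurons may also appear, but granule cells should be essentially absent.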